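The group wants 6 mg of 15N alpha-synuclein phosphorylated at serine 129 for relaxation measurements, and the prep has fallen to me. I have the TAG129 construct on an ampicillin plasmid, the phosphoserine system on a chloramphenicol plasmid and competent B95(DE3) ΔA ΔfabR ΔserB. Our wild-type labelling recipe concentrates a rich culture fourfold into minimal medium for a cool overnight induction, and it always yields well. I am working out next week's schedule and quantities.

The detail that matters is B95, which has no release factor 1. When phosphoserine incorporation falters, near-cognate tRNAs supply ordinary amino acids and translation carries on. Our recipe could give a handsome yield with up to 90% missing its phosphate. Inhibiting phosphatases cannot rescue a residue that was never installed. Above all, I need low-density growth in complete medium and warm expression.

1. I will pick about ten fresh cotransformants into 25 mL of buffered, glucose-rich, non-inducing medium with 50 µg/mL ampicillin and 14 µg/mL chloramphenicol. They grow overnight at 37°C to OD600 3–8.

2. For a pilot, I will dilute this 1:100 into unlabelled Celtone complete, which also meets the strain's serine requirement. Each 500 mL baffled flask gets 100 mL and shakes at 37°C and 200 rpm. Nothing gets concentrated.

3. At OD600 0.6–0.8, I will add 1 mM IPTG and express at 25, 30 and 37°C, sampling after several hours and the next morning.

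4. I will run purified samples on Phos-tag next to wild-type protein. The phosphorylated fraction is the shifted band's intensity over the sum of both bands. That decides the conditions, ahead of yield. I expect 37°C to win, but support across sites is limited, and the separate roles of density and medium are unclear.

5. I will calculate volume as required mass divided by (yield per litre × fraction × recovery). If those were 15 mg/L, 0.8 and 0.5, my 6 mg would take one litre. I must buy that whole volume as labelled complete medium and repeat the chosen conditions.

6. I will recheck the labelled protein by Phos-tag and mass spectrometry. Serine at the site, 80 Da lighter, points to dephosphorylation, while another residue, such as glutamine, points to misreading.

Even a good batch will probably hold 10–20% unmodified protein. If that disturbs the measurements, I will try ion exchange.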